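Desthiobiotin is a small tag that lets beads retrieve a probe crosslinked to RNA. Installed before crosslinking, it increases the capture of irrelevant RNAs, probably because it or its linker binds them weakly. A tagged probe lacking the targeting molecule tests for this. In general, one learns what a label contributes by running it without its cargo.

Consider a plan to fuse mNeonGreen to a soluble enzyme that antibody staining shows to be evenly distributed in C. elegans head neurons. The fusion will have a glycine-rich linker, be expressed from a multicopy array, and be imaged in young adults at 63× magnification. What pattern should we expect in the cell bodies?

Predicting an even glow assumes that the addition is inert, yet any affinity it has is conferred on its carrier. As desthiobiotin may lend the probe extra contacts, the fluorophore may lend the enzyme extra spots, suggesting a compartment that does not exist.

Expect diffuse signal, possibly with foci in some cells. Unfused mNeonGreen, although monomeric in vitro, forms largely immobile foci there, about 0.8 µm across. They are conspicuous from arrays and fainter at single copy, so reduced expression is no decisive test, and neither is tag position. To learn whether the fusion inherits them, image the tag alone at matched expression and age, and remake the fusion with monomeric EYFP (A206K), which itself stays diffuse. Spots caused by mNeonGreen should appear in the former and vanish in the latter.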